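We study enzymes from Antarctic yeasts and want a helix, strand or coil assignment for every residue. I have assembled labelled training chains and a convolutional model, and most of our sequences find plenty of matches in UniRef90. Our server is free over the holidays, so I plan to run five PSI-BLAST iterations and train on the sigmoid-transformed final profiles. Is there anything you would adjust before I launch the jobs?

Distant relatives can differ in local structure, and each iteration admits more of them. This probably explains why later profiles tend to predict progressively worse. Five rounds could cost you a few accuracy points.

Run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` instead, exporting with `-out_ascii_pssm`. Feed your model both rounds' 20-column log-odds blocks alongside the one-hot sequence. Skipping the sigmoid preserves contrasts between strong scores and may help slightly.

Experience elsewhere is mixed, so compare this with single-round and sigmoid inputs on validation chains, over several seeds, before committing.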